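Video tracking of insect heat tolerance can err in opposite directions in different assays. In houseflies in submerged vials, automated last movement comes up to about half an hour earlier than manual scoring under constant heat. Yet on a heat ramp, with the noise threshold carried over from constant heat, the same pipeline gives a higher critical thermal maximum (CTmax) than manual scoring. It also reads high on ramps in black soldier flies. Validating one assay and assuming the same bias in another can therefore get even the direction wrong.

The causes aren't established. Faint twitches may fall below the threshold, making knockdown early. Bubbles, debris or flicker may register after coma, making CTmax high. The ramp bias could also reflect disturbances in particular recordings rather than ramping or the borrowed threshold.

Establish the bias separately for each species and assay:

1. Filter the noise. One workable way is to sum activity in 15-second bins, subtract the maximum signal from motionless animals, and set negative values to zero. Both biases occur with this filter.
2. Manually score some of the same videos from every treatment. Calculate automated minus manual values, and test for a method effect and a method-by-treatment interaction. Relationships between groups generally survive automation, but not always.
3. On ramps, plot movement against temperature and review the video wherever an endpoint falls well after activity collapses. Temperature error equals ramp rate times timing error, so ten minutes late at 0.2 °C per minute adds 2 °C.
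4. On ramps, also score the last crossing of the vial's midline, and report how many animals never cross. In both species, this detects acclimation effects that last movement misses, though the evidence is modest. Validate it too: automated crossing shows no detectable bias on housefly ramps but reads low on black soldier fly ramps, and under constant heat its bias varies with treatment. Those gaps may partly come from observers counting any body part while the tracker follows the body centre, so use one definition for both.

These patterns hold for adult males in one water-bath setup. First movement after chill coma shows no detectable difference between methods. Whether the biases persist with ramp-calibrated thresholds, other trackers or dry arenas isn't established, so check those too.

Until you have checked a similar ramp, treat overestimation as the likelier error in last movement. If the methods agree, use the automated endpoint. If the offset is consistent, report it and compare groups only within that assay. If it varies by treatment, score manually, or revise the pipeline and recheck.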